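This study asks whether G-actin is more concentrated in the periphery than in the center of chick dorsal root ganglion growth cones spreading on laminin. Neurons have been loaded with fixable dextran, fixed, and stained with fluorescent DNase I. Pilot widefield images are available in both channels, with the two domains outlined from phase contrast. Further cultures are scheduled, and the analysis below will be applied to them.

Reading the DNase I/dextran ratio as monomer concentration would count pointed ends and mitochondria as G-actin. Central mitochondria also exclude dextran, so a real peripheral excess could look weak or absent. Evidence for that direction is thin and comes from Aplysia, so we will measure the bias in chick neurons.

**Samples.** Each culture will supply two sister groups of roughly twelve cones. For total signal, dextran-loaded cells will be fixed in formaldehyde and then permeabilized. For residual signal, living cells will be extracted for 3–5 minutes, washed once, and fixed. Extraction will use 1% Triton X-100 in 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, 10 µM phalloidin, and 10 µM taxol, matched to the medium's osmolarity with salts and sucrose. All samples will be stained with 5 µg/mL DNase I, imaged at the same settings, and background-subtracted.

**Primary analysis.** After excluding pixels with negligible dextran, we will compute regional R = DNase I/dextran and E = R(periphery)/R(center) for every fixed-first cone. Beside E, we will report each region's f = mean residual DNase I / mean total DNase I, without dividing by dextran, which extraction washes away. If central f is larger, we will treat E as a probable underestimate. If peripheral f is larger, we will flag enrichment as possibly artifactual.

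**Exploratory analysis.** We will estimate soluble signal as R × (1 − f), with intervals from bootstrapping both groups. This adjustment has not been validated and presumes that all monomer leaves while other binding sites stay.

**Checks and scope.** We will image fixed cells before and after permeabilization, accepting uniform but not regional dextran loss. Jasplakinolide at 500 nM for six minutes should flatten any gradient sustained by turnover. We will make no claims about absolute concentration or how much monomer can polymerize.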